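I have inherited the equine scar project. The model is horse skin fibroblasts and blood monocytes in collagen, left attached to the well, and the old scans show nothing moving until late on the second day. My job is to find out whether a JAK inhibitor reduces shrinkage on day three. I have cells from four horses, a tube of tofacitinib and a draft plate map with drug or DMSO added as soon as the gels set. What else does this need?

If those gels shrink, I still won't know whether JAK matters. In similar co-cultures, tofacitinib can fail at casting yet largely prevent contraction when added a day later, while TGF-β blockade needs the early start. I could top up daily, but the failure is unexplained, and early exposure itself might be responsible. So I need gels that see no drug on day one. For each horse I'll run vehicle, 1 µM at 0 h, and 1 µM added to the existing medium at 24 h, my main comparison. That timing is thinly supported and borrowed, so I'll also try 36 h.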